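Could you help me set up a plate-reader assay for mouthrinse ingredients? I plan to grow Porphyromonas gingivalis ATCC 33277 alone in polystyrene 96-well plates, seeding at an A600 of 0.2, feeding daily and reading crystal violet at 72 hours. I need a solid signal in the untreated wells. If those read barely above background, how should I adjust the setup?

Test a lighter inoculum before you concentrate the cells. In static culture on Thermanox coverslips, this strain on its own can form less biofilm, or none, when seeded more heavily, while an A600 of 0.01 yields a clearly stainable layer in three days even with daily feeding. A faint well therefore need not be an underseeded well.

Wash one 48-hour culture once in PBS. Seed replicate wells at final densities of 0.01 and 0.2 in pre-reduced brain heart infusion with hemin and menadione, and include medium-only wells. Incubate anaerobically, exchanging about three-quarters of the medium in every well each day. At 72 hours, rinse once gently with PBS, stain, and subtract the medium-only reading. Clearly lower readings at 0.2 mean that the effect applies in your plates.

Is the lighter inoculum sure to help? No. You can count on it as a workable density on Thermanox, but whether the effect carries over to polystyrene wells isn't established, so there it is only worth trying. The comparison is useful either way, because it measures what is still attached when you need it. If 0.01 clearly wins, run the ingredient assay at that density.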